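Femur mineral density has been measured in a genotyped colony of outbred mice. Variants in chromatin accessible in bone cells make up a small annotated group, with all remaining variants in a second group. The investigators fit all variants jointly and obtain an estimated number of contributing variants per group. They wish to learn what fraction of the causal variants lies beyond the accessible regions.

Write the phenotypes as y = Xb + e, with genotypes X, effects b and noise e. Mice inherit long chromosome segments, so nearby columns of X are similar. Moving an effect from causal variant j to neighbour k changes the prediction by bⱼ(xₖ − xⱼ), which is barely detectable when bⱼ is small. BayesRC can therefore credit any of many unannotated neighbours.

Let C(f) be the fitted outside count when a fraction f of the causes truly lies outside. Reading counts literally assumes that C(0) is near zero. For a highly polygenic trait, however, it can be in the hundreds or thousands, and no general correction is established.

It follows that C must be estimated for this colony. Keep X and the groups fixed, draw b with f = 0, scale e to match heritability, and refit replicate phenotypes. Raise f stepwise, recording counts for both groups and every effect size. Report each f compatible with the observed table. Excluding zero supports outside causes under the simulated assumptions. Retaining zero leaves them unestablished, but still possible.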